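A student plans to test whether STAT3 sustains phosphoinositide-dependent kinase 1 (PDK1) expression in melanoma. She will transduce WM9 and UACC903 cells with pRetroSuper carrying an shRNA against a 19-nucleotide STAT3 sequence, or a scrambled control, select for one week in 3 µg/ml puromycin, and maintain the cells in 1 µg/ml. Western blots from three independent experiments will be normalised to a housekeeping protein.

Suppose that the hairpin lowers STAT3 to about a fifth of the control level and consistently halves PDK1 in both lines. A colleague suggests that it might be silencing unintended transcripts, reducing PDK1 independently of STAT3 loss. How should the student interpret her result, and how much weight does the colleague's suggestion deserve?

Hairpin knockdown was developed in cultured mammalian cells and relies on working RNA interference machinery, a guide that reaches few other transcripts, and cells that tolerate losing the target. The fivefold fall in STAT3 confirms the machinery. Selection could favour cells that cope with low STAT3, but one week with strong knockdown retained leaves limited room for that.

Specificity is less assured. A guide's seed can repress many transcripts, occasionally by half. The scrambled control has a different seed, and both lines share most potential targets, so neither comparison excludes this. However, the hairpin would have to hit PDK1, or one of its regulators, unusually hard. Most seed effects are weaker, only a small minority of genes are halved, and she chose PDK1 in advance. That coincidence is less likely than a response to losing most of a transcription factor.

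She should read the result as support for STAT3 sustaining PDK1 expression in these lines, directly or indirectly. The colleague's suggestion is the less likely explanation, but deserves one experiment before a firm causal claim. She can check the PDPK1 3′ UTR for seed matches, then use a second, non-overlapping hairpin or rescue with hairpin-resistant STAT3. I would expect the result to hold.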